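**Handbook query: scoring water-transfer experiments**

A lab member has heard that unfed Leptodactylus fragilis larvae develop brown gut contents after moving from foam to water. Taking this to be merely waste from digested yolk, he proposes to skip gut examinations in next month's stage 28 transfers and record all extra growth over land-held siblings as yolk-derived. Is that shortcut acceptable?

The shortcut depends on the brown material being waste, which its color cannot establish. It could be, but the larvae probably swallow something. Keep the examinations.

1. Photograph both groups ventrally at transfer and within two days, scoring yolk and other contents separately, because size cannot reveal fasting.
2. Examine smears from both groups if material appears. Algae, fibers or grit only in aquatic larvae show ingestion, though not added growth.
3. When contents remain unexplained, record yolk use and incidental feeding as possible contributors, since either could support growth.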